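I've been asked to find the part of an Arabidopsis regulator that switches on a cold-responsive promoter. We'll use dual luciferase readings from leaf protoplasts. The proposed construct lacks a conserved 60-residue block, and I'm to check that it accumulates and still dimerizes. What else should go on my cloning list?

If that construct is dark, I'll be tempted to credit the block. Yet a cut that big can knock out a function housed in the intact sequence beside it. I know this from one activity of E1A, in reporter work in one cell line. That isn't plant evidence, but I have no grounds to think my protein is safe, and dimerization won't vouch for activation.

So I need back-to-back deletions, each 10 to 25 residues, across the block and both sides, run with full-length protein and empty plasmid. Wherever the fold is compact, I'll change surface residues instead.

I also need tagged truncations from either end, including some without the block. If one still activates with the same promoter preference, the block isn't essential. If none does, I can't conclude much.

Any short deletion that kills activity, particularly in a linker, gets an equal-length scrambled insert. Restored function would suggest spacing, and I'll score activation and dimerization separately.

I'll order the short deletions and truncations now and leave the block unlabeled until all three tests are in.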